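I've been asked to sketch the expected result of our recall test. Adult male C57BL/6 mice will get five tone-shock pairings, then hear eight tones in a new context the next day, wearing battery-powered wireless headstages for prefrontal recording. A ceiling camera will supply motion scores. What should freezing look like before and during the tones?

Normally I'd draw a low baseline and a steep rise. But that expectation comes from unencumbered animals. Attaching an instrument can change the very behaviour I use as a readout, until something unrelated passes for the response.

These mice may park the headstage on the floor or against a wall, nose down or head askew, probably owing to its weight. Resting that way looks like freezing that way. I'd then expect inflated scores, baseline included, and might wrongly infer generalised fear. The evidence is too sparse to say how inflated. Even in adult males there may be no defensible score, and watching the clips myself won't recover one.

Before promising a curve, I'll film habituated, unconditioned mice for the full session, with and without headstages, adding a side view because the ceiling camera can miss propping. Propping or excess stillness means lighter hardware and another pilot. If it persists, the curve must come from a separate, device-free cohort.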